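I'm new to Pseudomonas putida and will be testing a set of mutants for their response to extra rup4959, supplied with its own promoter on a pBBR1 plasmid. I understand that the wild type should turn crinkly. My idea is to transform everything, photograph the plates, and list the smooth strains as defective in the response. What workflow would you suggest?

Provided your plasmid is mobilizable, mate each recipient overnight with the E. coli donor and pRK600 helper, selecting on nitrofurantoin plus the plasmid's antibiotic. Some of these plasmids reportedly show rearrangements in P. putida when electroporated, but not when conjugated.

A photograph cannot tell a defective host from a defective construct. For every smooth strain, sequence the plasmid, cure it by antibiotic-free growth, verify its absence, and repeat the mating. Examine at least 50 exconjugants after 48 hours on selective LB at 30°C. List for complementation the strains still smooth with intact plasmid.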